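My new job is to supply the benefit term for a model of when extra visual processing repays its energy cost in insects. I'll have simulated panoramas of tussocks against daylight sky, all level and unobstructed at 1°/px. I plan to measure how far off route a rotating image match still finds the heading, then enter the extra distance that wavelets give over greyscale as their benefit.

That subtraction would reward wavelets for having a feeble rival. In these views, raw greyscale ranks near the bottom, while sky-zeroed greyscale keeps up with edges and surpasses wavelets. My benefit term could have the wrong sign, making costly circuitry seem worthwhile.

I'll zero the sky in memorised and test images, and hand over both pixel ranges, measured at the same resolution and under the same conditions as the wavelets. The model gets wavelet range minus the larger pixel range, and I'll enter that value even when, as I expect here, it is negative.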